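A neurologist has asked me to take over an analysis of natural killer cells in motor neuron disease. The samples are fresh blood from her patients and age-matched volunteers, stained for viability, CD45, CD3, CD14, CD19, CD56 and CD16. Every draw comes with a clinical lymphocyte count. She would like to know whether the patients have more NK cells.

The standard approach counts CD3-negative cells bearing an NK marker, and its weakness is that another lineage may share that marker. I remember this from symptomatic SOD1-G93A mouse cord, where microglia and F4/80+ myeloid cells can carry NK1.1, with raised microglial Klrb1c pointing to true expression. Extra NK1.1+ events there need not be lymphoid at all. Reports conflict, so anyone with such tissue should see whether the increase survives myeloid exclusion.

My samples, though, are human blood. They contain no microglia, and NK1.1 plays no part in the panel. I can use the conventional definition.

I'll gate live CD45+ single lymphocytes, remove CD14+ and CD19+ events as always, and take CD3−CD56+ cells as NK cells. CD56 brightness and CD16 will give me the subsets. Multiplying each person's NK fraction of all lymphocytes by their clinical lymphocyte count gives cells per microliter. Then I'll compare patients with volunteers and report any difference as a difference in blood NK cells.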